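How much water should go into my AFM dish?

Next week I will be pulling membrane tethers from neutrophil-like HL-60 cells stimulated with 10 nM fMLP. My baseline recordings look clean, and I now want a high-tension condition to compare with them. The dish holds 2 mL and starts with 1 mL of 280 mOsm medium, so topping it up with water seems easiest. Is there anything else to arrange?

Start with 0.5 mL so that you can test dilutions down to 70 mOsm, and use the weakest one that reliably raises tether force. Topping up your current dish only reaches 140 mOsm. Tension does not scale with dilution, and these cells can compensate for that much while staying polarized. Expect a force around 40 pN to stay there at 140 mOsm, but to approach 60 pN at 70 mOsm as polarity disappears.

To take volume V from osmolarity C₀ to C, add V(C₀/C − 1) of water. Try 0.5, 1 and 1.5 mL, all with 10 nM fMLP, and watch for loss of leading edges.

Record each cell at baseline and about five minutes after addition. Use a concanavalin A-coated cantilever, a 100 pN contact for 5–10 seconds, and a 10 µm retraction held until breakage. Exclude multistep traces and tethers surviving beyond 15 seconds.

The exact threshold is unknown and findings differ among groups, so let your paired forces decide which dish earns the label "high tension".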